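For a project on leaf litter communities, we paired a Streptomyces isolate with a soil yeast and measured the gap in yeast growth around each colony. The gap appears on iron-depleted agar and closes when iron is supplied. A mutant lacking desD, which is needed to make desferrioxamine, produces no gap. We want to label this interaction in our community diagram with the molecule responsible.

The gap reflects everything the colony releases. Deleting desD subtracts desferrioxamine plus anything that depends on its production, and supplying iron can subtract that same set. The measured difference therefore belongs to the whole set. To assign it to one member, you must observe that member separately.

Most importantly, measure which desferrioxamines the colony releases and how much. Test them HPLC-pure and iron-free across that range, with the same yeast and agar, beside iron-loaded and solvent controls.

If they are sufficient, activity should also follow their abundance. Compare extracts from several low-iron media on one assay agar, and examine any other inactive mutants. Ample siderophore without a gap argues against sufficiency.

Then assay all aqueous and organic fractions of cells and supernatant, including the most hydrophobic, with the mutant in parallel. Delete other candidate pathways to look for shared responsibility.

Use the label "desferrioxamine" if realistic amounts recreate the gap and the activity purifies with it. Otherwise, label the arrow "unidentified compound, requiring desD and low iron".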